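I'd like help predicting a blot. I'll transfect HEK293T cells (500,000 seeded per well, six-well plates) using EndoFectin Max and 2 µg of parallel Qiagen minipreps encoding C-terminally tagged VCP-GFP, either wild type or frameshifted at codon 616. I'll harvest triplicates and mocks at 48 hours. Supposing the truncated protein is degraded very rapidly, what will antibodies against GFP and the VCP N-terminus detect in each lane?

I'll work out first what each construct can make. VCP has 806 residues and runs near 97 kDa, so the wild-type GFP fusion should run near 125 kDa. A frameshift at codon 616 leaves the N-terminus intact but puts GFP out of frame. The product would be roughly 68 to 75 kDa, depending on how soon the new frame reaches a stop. HEK293T cells also make plenty of their own VCP.

Could a weak mutant signal just reflect poorer transfection? Minipreps do vary in purity and supercoiling, but these are nearly identical plasmids, prepared in parallel and used at the same dose in very transfectable cells. I would expect a difference of perhaps twofold at most, as a rough estimate, whereas erasing an overexpressed band would take something like tenfold or more. That is unlikely to alter the pattern.

I do need to remember that the mutant will lack GFP whether its product is stable or not. Only the N-terminal antibody can report on the truncated protein, and endogenous VCP will appear alongside it, though the sizes are easily resolved.

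With anti-GFP, I expect a strong band near 125 kDa in the wild-type lanes, possibly with minor cleavage products, and no specific band in the mutant or mock lanes. With the N-terminal antibody, I expect endogenous VCP near 97 kDa at similar intensity in every lane, plus the 125 kDa fusion in the wild-type lanes. Given very rapid degradation, the mutant lanes should look much like the mocks, with at most a faint band around 70 kDa on a long exposure. If you later want to demonstrate that degradation is the cause, recovery of that band after a few hours of proteasome inhibition would be the natural test.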